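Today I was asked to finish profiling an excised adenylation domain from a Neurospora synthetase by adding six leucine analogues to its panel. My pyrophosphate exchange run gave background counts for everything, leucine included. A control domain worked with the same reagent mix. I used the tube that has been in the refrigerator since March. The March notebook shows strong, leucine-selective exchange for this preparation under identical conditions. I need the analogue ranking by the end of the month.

Most people would purify fresh protein and repeat the exchange assay, and that is right here. I would hesitate if this domain had never shown exchange, because effectively irreversible adenylation can make a healthy enzyme invisible. That would call for hydroxylamine trapping before I blamed the protein. But this very preparation exchanged with leucine in March, so its reaction does run backwards under our conditions. With the control domain vouching for the shared reagents, deterioration in storage is the likely explanation.

I'll express the same construct and test leucine first, using a new stock. I'll keep to 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris at pH 8. After two hours at 25 °C, I'll count what binds to charcoal.

Once activity returns, the six analogues can go alongside leucine and a no-amino-acid control. I'll rank them as 100 × net counts / highest net counts, and measure initial rates for any near ties.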